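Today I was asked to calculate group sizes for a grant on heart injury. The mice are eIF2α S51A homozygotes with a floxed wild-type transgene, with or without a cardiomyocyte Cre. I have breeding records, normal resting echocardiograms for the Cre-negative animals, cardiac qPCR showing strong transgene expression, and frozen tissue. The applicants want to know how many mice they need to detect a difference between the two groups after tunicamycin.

I should base the calculation on Cre-negative heterozygous carriers as controls. Rescued homozygotes may be partly deficient despite normal resting hearts, because abundant mRNA can yield little wild-type protein to compete with the mutant. Using them could shrink the effect and cost us animals before collection.

I'll request total protein relative to nontransgenic hearts, R, and use (R − 1)/R as a rough wild-type share. No safe share is known, so my effect size must come from a closely monitored, full-duration pilot of homozygous and heterozygous carriers, each with and without Cre.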